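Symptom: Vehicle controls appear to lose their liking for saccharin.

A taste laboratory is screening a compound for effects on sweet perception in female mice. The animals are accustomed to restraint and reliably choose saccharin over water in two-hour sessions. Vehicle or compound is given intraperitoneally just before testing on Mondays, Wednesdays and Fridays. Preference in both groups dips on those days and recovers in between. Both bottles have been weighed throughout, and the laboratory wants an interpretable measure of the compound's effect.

Check the controls' water intake first, and if it rises on dosing days, switch to daily vehicle injections before testing the compound again. An unfamiliar injection can send mice to the water bottle without changing how much sweet solution they drink. Restraint practice does not reproduce the injection, and the response can keep returning when injections are separated by rest days.

Preference is 100 × saccharin / (saccharin + water). For a mouse drinking 1.5 mL of saccharin, an increase in water from 0.1 to 0.5 mL would lower the score from about 94% to 75%, with no loss of saccharin drinking.

Set aside roughly two weeks after the compound has washed out and drinking is stable.

1. Collect three or four sessions without injections to define each animal's usual water intake and preference. Subtract losses from bottles on an empty cage, because drip can rival the water actually consumed.
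2. Give a real vehicle injection immediately before each session on consecutive days. Continue through weekends and up to the compound test.
3. Track water on these injected days. A workable, though unvalidated, target is three successive sessions with water and preference within the usual ranges. Keep going if water remains elevated. Constant saccharin intake, constant total intake and recovery on rest days cannot establish readiness.
4. Use the last vehicle sessions as the reference, and run a vehicle group alongside the compound group.
5. Analyze each fluid before interpreting the ratio. If water climbs in both groups again, habituate longer and repeat. A lower score with unchanged saccharin intake is insufficient evidence of altered taste.

This advice rests on limited evidence from male mice drinking strong sucrose. Stress is a likely but unconfirmed cause, and the benefit of daily dosing may partly reflect accumulated injections. Your own vehicle records will show whether it applies to females drinking saccharin.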